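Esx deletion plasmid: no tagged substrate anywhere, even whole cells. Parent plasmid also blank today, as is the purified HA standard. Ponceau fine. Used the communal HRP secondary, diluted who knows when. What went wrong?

Your detection failed, and the old secondary is the main suspect. The purified HA standard should light up regardless of the biology, and the Ponceau shows that protein transferred, so this blot says nothing yet about the deletion. Diluted HRP conjugates lose activity in storage, and any azide added as a preservative inhibits them.

The next candidates are spent ECL reagent, then a dead or omitted primary, or a secondary against the wrong species.

To separate them, spot 1 µl each of the communal dilution and a freshly diluted, trusted HRP conjugate onto nitrocellulose, add ECL and image. If only the fresh one glows, replace the secondary. If neither does, try new ECL and check the imager settings. If both glow, check the species match, then dot the HA standard and test it with fresh anti-HA.

You probably don't need another gel. Keep the membrane wet, wash it in TBST and incubate for an hour in fresh secondary, typically 1:5,000 to 1:10,000 in azide-free blocking buffer. Wash and develop again, with no stripping needed. If the primary was at fault, repeat both antibody steps.

Once the standard and parent are back, you can read the deletion lanes. If whole cells are still blank there, sequence the plasmid and consider instability, since ESX substrates are often degraded without their partners.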